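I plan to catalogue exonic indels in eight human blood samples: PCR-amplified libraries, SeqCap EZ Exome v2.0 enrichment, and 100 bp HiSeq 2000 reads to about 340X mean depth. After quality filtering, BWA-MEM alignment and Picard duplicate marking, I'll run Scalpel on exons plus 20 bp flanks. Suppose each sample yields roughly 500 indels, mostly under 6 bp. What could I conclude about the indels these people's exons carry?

Let's start with what capture needs: a probe for each target and fragments that hybridise and amplify well. Blood DNA is suitable, but not every exon is. GC-rich first exons can recover very poorly, much untranslated sequence lies outside this design, and long indels can weaken hybridisation.

A heterozygous indel needs roughly 20–30 reads at the site for dependable assembly. That is under a tenth of our 340X mean, so most targets will pass, but difficult exons can sit near zero. Even 5–10% inadequate coverage, as a rough illustration, would hide dozens of indels.

We also rely on faithful copying, which fails in long A/T runs. Independent PCR slips survive duplicate marking and add short false calls. A plausible total can therefore conceal both omissions and artefacts.

We can conclude that each person has about 500 candidate indels in the callable exons and flanks. Short indels very probably do predominate, but we cannot treat this as a complete exonic count or trust the scarcity of longer events. We should separate intronic flank calls, report the callable fraction and flag homopolymers. PCR-free genome sequencing of a subset would show how much is missing or spurious.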